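Can a stricter standard make a list less accurate? Consider listing the subunits of a membrane complex. You catch candidates with one known member, then demand that each catch that member in return. Many real subunits fail, possibly because their tags are hidden or the complex separates during capture.

Or consider listing the gut bacteria that a sugar-binding protein recognizes. You sort the bound cells, then strike out species undetected in the unsorted sample. Out go real binders that were too rare to see until sorting concentrated them.

Each list ends up describing the members that behave conveniently, while passing for a description of them all.

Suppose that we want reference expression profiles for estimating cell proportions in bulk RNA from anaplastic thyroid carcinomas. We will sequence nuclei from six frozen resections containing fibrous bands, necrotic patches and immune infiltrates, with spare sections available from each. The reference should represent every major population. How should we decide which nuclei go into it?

We too are drawing up a membership list, and custom offers a strict standard: nuclei have no mitochondria, so reject anything above 5% mitochondrial counts. Who would be our one-way subunits, our rare binders? They would be nuclei from tissue dying within the patient. In this cancer such profiles can be mitochondria-rich, make up most of a sample, and include much of the malignant population. Our reference would omit them, and their RNA in a bulk sample could be credited to other cells.

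Start, then, with blocks of RIN 7 or better. Correct ambient RNA, remove doublets, and require roughly 500 UMIs and 300 genes. Allow up to about 50% mitochondrial counts, as a rough working limit. Subcluster the mitochondria-rich nuclei, identify them by markers and inferred copy number, and check the spare sections for cleaved caspase-3. Admit the supported populations, exclude low-complexity clusters with no lineage, and compare estimates from references built with and without the mitochondria-rich nuclei.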